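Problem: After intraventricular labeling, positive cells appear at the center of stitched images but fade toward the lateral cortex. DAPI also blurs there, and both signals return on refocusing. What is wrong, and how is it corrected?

The lateral tiles are out of focus, most likely because the section or slide is tilted or uneven and the scan uses one focal plane set at the center. Poor label penetration would not blur DAPI or reverse on refocusing.

To find the source, record the best focus position at the center and at each edge. A steady change across the section means tilt, so clean the underside of the slide, reseat it and level the stage insert. Irregular changes, or both edges shifting the same way, suggest curled tissue or uneven mountant. Blur at the edges of every tile instead indicates field curvature, which calls for a plan objective or a cropped field.

Then rescan with a focus map, using roughly 9 to 15 DAPI points per section, including the lateral cortex, or autofocus on DAPI at each tile. Hardware focus lock alone follows the glass and can miss uneven tissue. If the section is wavy, collect a z stack spanning its full height range, at about 1 to 2 µm steps with a 20x objective, and count through the stack. Remount badly lifted sections flat with minimal medium.

Repeat any counts made from the original mosaics, since defocus undercounts lateral cells and can mimic a diffusion gradient from the ventricle.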